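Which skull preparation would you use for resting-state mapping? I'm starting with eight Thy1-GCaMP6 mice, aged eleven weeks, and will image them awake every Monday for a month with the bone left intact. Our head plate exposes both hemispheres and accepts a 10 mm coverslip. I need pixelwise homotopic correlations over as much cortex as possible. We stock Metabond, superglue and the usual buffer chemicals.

Buy Norland Optical Adhesive 61 and use it alone beneath your coverslip. It stays workable until UV exposure, whereas Metabond-type cements and superglue can set with defects inside. Every pixel they block takes its homotopic partner with it.

Fix the plate to clean, dry bone and pause ten minutes. Put a small bead of NOA61 at the center, clear any bubbles and lower 0.15 mm glass onto it. Backfill around the edge. **Now inspect under magnification and get every last bubble out.** Cover the eyes and cure at 310–330 nm for roughly two to five minutes. Test your lamp beforehand, as excess exposure means heat. Keep the window capped during cementing and between recordings.

Don't bother pretreating. You won't see measurably more vessels with EDTA, and urea/detergent windows commonly turn cloudy within weeks.

Results aren't consistent across labs, and some experienced groups get months from Metabond, so check your own windows on day zero and each Monday. Log the obscured fraction, watch for mild haze after two weeks, and mask blocked pixels symmetrically.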